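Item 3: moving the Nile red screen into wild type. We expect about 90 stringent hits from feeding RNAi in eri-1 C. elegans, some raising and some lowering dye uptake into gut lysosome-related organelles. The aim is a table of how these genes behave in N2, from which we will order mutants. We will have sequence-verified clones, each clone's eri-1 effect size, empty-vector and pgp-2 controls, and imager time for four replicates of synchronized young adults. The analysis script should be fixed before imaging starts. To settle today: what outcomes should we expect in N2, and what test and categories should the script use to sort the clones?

With four replicates, a 95% confidence interval extends about 1.6 standard deviations either side of the mean. If clone-to-control differences vary by 15% between replicates, that is roughly 24% either way. A twofold change will be clear, but a real 20% change will often be missed. Imaging more worms per plate helps only so much, because the independent unit is the replicate.

Now compare that resolution with the likely effects. Loss of eri-1 enhances RNAi, and stringent selection favors hits whose effects were overestimated, so expect shrinkage in N2. The intestine responds well to feeding RNAi, so many clones should retain their effects, while those needing deep knockdown or acting in resistant tissues may fade. A strong pgp-2 response shows that gut RNAi worked, but cannot vouch for every target. Sorting simply into significant and nonsignificant would therefore mislabel many modest effects as absent.

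Some clones may also reverse direction. Weaker knockdown alone would not usually do that, but eri-1 affects endogenous small RNA pathways too, and dye accumulation reflects feeding, transport and organelle development together. A one-sided test in the original direction would hide such cases.

I would have the script calculate each replicate's log ratio to its same-day empty vector and run a two-sided t test on those four values, with variances moderated across clones. Ninety uncorrected tests could give four or five false calls even if nothing worked, so control the false discovery rate at 5%. Fix a smallest effect of interest today, say 1.25-fold in either direction.

Call a clone negligible under N2 feeding RNAi only if its 90% interval lies wholly inside those bounds. Among the rest, classify significant clones as same direction or reversed, recording whether uptake rises or falls, and label everything else unresolved. Show the N2 estimate and interval beside the eri-1 value, without treating shrinkage as proof of a strain difference. Use those four categories, and order mutants from the strongest effects in both significant groups.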